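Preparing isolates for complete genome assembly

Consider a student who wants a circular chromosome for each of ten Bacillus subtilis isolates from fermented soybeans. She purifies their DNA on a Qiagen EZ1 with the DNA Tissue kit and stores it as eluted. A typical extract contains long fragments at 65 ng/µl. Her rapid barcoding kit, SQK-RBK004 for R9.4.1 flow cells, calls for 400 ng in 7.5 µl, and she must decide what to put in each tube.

Simple division suggests 6.2 µl. An extract, however, contributes its solvent as well as its DNA, and the rapid protocol has no purification before the transposase acts. EZ1 buffer has been described as inhibitory above 2 µl per reaction, with sodium azide a possible explanation. Meeting the mass target may thus produce a worse library.

When the two requirements conflict, the volume limit takes priority:

Extract volume in µl = the smaller of 2 and (400 ÷ concentration in ng/µl).

The student should mix 2 µl with 5.5 µl of nuclease-free water. Her resulting 130 ng is reasonable, as approximately 125 ng can yield a closed chromosome, depending on its repeats. She should aim for at least 50× coverage. A much weaker extract would warrant 1× AMPure cleanup, elution in about 20 µl of water and a new measurement, after which up to 7.5 µl could be used.

These figures rest on limited evidence and may not transfer to other kits or buffers. Separately barcoding several eluate volumes and a bead-cleaned sample provides a local check.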